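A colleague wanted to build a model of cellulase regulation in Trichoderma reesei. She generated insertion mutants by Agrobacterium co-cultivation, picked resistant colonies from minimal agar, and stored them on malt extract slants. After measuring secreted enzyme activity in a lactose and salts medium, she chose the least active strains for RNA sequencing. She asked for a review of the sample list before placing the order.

The resulting model could mistake starvation for cellulase regulation. Nutrient-requiring mutants can survive minimal selection plates, possibly supported by neighboring bacteria or untransformed hyphae, although this is unproven. An assay that needs growth then gathers them among the least active strains.

Before sequencing, obtain bacteria-free, single-spore cultures on rich medium. Inoculate equal amounts of washed spores separately onto rich, drug-free minimal and lactose media, with parental controls, and wait a week. Retest strains that thrive only on rich medium with amino acids, vitamins and nucleobases. Set aside those whose growth and activity both recover.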